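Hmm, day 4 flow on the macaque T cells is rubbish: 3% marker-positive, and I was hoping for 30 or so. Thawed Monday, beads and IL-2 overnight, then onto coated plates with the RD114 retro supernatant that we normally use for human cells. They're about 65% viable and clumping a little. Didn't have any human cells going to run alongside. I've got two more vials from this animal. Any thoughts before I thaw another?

My best bet is that the cells weren't dividing when they met the vector, which a gammaretrovirus needs. RD114 works on macaque T cells, so I'd keep the envelope and look at activation.

First check the beads. Many human anti-CD3 clones don't recognise macaque CD3, so standard human beads may do very little, which would fit the modest clumping. Use a nonhuman primate activation kit, or plates coated with anti-CD3 clone FN-18 or SP34-2 at about 5 µg/mL plus soluble CD28.2 at 1 to 2 µg/mL. Even with the right beads, overnight is too short, and 48 to 72 hours is better.

The other possibility is weak supernatant, since you had no positive control. Titrate an aliquot on 293T or HT1080 cells, and replace it if it's poor. If you detect the marker with an antibody, those cells will check your stain too.

Before thawing, stain what you have for CD25 and look at forward scatter, gating on live T cells. Small, CD25-low cells point to failed activation, whereas large, CD25-bright blasts point to timing or vector. If they are blasting, transduce them again now. If not, try the macaque-reactive stimulus on them, which tests it without costing a vial.

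Next time, thaw one vial, rest it for a few hours, and stimulate at 1 to 2 million cells per mL with about 100 IU/mL IL-2. Spin the supernatant onto RetroNectin at 2,000 g for two hours at 32 °C, add the cells once they're blasting on day 2 or 3, and repeat the next day. Include activated human T cells or a permissive line, and read three to four days later.

If good blasts still transduce poorly with proven supernatant, concentrate it or try an SIV-based lentivector. Avoid standard HIV-1 vectors, which macaque TRIM5α restricts. I'd hold the last vial until you have working conditions, ideally tested on a less precious animal's cells.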